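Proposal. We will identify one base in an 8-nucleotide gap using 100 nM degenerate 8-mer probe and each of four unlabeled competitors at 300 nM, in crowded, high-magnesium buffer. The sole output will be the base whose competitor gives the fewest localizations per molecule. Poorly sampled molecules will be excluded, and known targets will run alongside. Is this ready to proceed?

Review. A rival and a reporter share one site here, so lost signal may reflect interrupted visits as well as prevented ones. Complementary oligos at 100–600 nM can markedly shorten probe dwell in gaps without a designed toehold, possibly through displacement. Laboratories differ on this, and anyone extracting rates should check dwell against matched and mismatched competitors.

The effect misleads only when the loss is attributed to a particular mechanism, and this proposal asks just which count is lowest. The matched competitor suppresses binding most, and any shortening it causes lowers that same count further. The call is the same either way, and the known targets already check its accuracy. Proceed as written, with the threefold excess, and call each base from the lowest count.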